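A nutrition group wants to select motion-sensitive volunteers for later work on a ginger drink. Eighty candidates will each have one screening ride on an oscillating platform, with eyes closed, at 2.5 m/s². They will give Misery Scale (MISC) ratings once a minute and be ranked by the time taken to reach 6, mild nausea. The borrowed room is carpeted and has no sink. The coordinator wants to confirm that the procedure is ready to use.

The telling detail is that strong motion continues until nausea has begun, although the group needs only a ranking. MISC steps have no fixed duration, and everything from 6 to vomiting can happen within half of one rating interval.

**1. What should the coordinator expect from the present procedure?**

Nearly all candidates would reach 6 if given an hour. Cases of retching or vomiting are estimated as candidates multiplied by risk. With a working range of 6–25% for one ride, that makes about 5–20 people. Keeping this endpoint means arranging consent and cleaning for 20, which the room hardly allows.

The range is tentative. It applies best to young, mostly male, fairly susceptible riders moving fore and aft at 0.3 Hz without vision, and other groups or motions may differ.

**2. How can candidates be ranked with less risk?**

The group should first settle whether vomiting is tolerable. Here it is not, so rides should finish as soon as a rating is 5 or more, or at 4 for greater caution. Candidates must speak up whenever symptoms change. These earlier limits have not been validated, so bags are still needed.

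For those who worsen steadily, rank by last MISC divided by ride time. Reaching 4 in ten minutes gives 0.4 points per minute. An accumulation model fitted as far as MISC 3 is also informative, possibly more so than a questionnaire, but data ending at 2 are insufficient.

**3. How should the revised procedure be checked?**

Run a pilot with observation continuing after the platform stops. Count events for each person and each ride, lowering the limit if necessary. With none among n riders, the risk could still be about 3/n.

Also fit MISC = a·t^b to each candidate's scores over time t. An exponent above 1 shows acceleration, which models with fast and slow pathways underpredict because they inevitably flatten. Neither a low exponent nor a flat forecast ever warrants a longer ride.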